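In a purified human translation system driven by an internal ribosome entry site for hours at 6 mM total magnesium, omitting the release factors eRF1 and eRF3 only slightly lowers Renilla luciferase activity. Activity alone can therefore miss a real termination defect, and high activity does not prove contamination.

In this system, omission shifts some luciferase into slower-migrating, RNase-resistant bands. A shift occurs with all three stop codons, and with β-actin too. The likely explanation is that a mismatched aminoacyl-tRNA decodes the vacant stop codon, extending the protein. Normal-sized luciferase is still made, however, and which form carries the activity is not established. Extended enzyme may be active, or stalled ribosomes may release normal enzyme through slow hydrolysis or undetectable traces of release factor.

Results differ between labs, so check your own reporter at your usual incubation time and magnesium concentration. Run reactions with release factors, without them, and without eEF2 to show what true loss of synthesis looks like.

Use an N-terminally tagged reporter, and split each reaction between an activity assay and a Western blot. Locate the next in-frame stop and the transcript end, estimate extensions at 0.11 kDa per codon, and choose a gel that resolves them. Inspect the whole lane and scale up faint reactions, since shifted bands can be barely visible. If abundant His-tagged eEF1 distorts the gel, nickel resin is one way to remove it.

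Treat an aliquot with RNase A, for example at 0.1 μg/μl for 15 minutes at 32 °C. Compare treated and untreated samples on a neutral-pH gel, which preserves peptidyl-tRNA. A shift that disappears indicates peptidyl-tRNA, whereas one that persists points to an extended polypeptide.

If activity falls sharply without release factors, keep the activity assay. If it stays high with shifted bands, score the shift. If it stays high with no shift, measure peptide release directly and test for contamination. One way is to blot each cell-derived component, at the amount used per reaction, for both release factors alongside standards diluted to 1/50 of the working dose.

Activity remains the right readout for active enzyme yield, and for dependence on ribosomes, tRNAs, eEF1 or eEF2, since omitting any of these essentially abolishes translation in this system. Before calling anything independent of release factors, though, show that omitting them impairs termination at an ordinary stop codon in the same mixture. Run the blot alongside the activity assay from your first experiment.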